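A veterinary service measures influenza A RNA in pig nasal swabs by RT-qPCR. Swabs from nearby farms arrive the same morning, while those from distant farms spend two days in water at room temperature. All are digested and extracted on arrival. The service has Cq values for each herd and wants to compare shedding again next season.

A hasty comparison could mistake longer travel for lower shedding. If nasal RNases destroy RNA at rate k, the fraction surviving time t is exp(−kt), so ideally ΔCq = kt/ln 2. Digestion on arrival cannot undo this loss, so k must fall at collection. Therefore, prefill tubes with 1 mL of nuclease-free water containing 0.4 mg/mL proteinase K, which digests RNases and keeps about two weeks unrefrigerated. Prefilling also permits heating before uncapping. Process within three days. The sparse evidence concerns SARS-CoV-2, so validate inactivation and check recovery with paired pig swabs.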